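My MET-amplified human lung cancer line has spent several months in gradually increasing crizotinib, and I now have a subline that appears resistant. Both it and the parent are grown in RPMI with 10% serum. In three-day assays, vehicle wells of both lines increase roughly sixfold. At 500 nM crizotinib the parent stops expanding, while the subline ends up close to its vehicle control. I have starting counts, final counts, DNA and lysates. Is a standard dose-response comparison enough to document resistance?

Run the standard comparison in your present medium, and treat the difference as resistance if it repeats.

A false appearance of resistance can arise when MET-amplified cells still need hepatocyte growth factor (HGF), for example after removal from a tumor whose stroma supplied it. Serum, EGF and insulin may fail to sustain them, leaving controls so sluggish that the inhibitor has little to suppress. In that setting, you would provide HGF from the first plating and test the drug in its presence and absence. That advice rests on little direct evidence, and findings elsewhere are mixed, so always check whether the particular cells grow without it.

Yours do. A sixfold increase is about 2.6 doublings, which gives ample room to see inhibition in both lines. Adding HGF is unnecessary and could blunt the parent's response.

1. Grow the subline briefly without crizotinib so that carryover does not affect the assay, and keep this interval consistent.
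2. Seed both lines in replicate at densities that stay below confluence. Count spare wells at dosing.
3. Apply vehicle and a crizotinib dilution series extending above and below 500 nM, with equal solvent throughout.
4. Count after three days and calculate doublings as log2(final count/starting count). Confirm that the controls grew in every run.
5. Divide treated doublings by the same line's vehicle doublings. Plot this against log concentration and estimate the dose that halves the growth rate.
6. Repeat on separate days and report the shift between lines with its uncertainty. If the subline never reaches half inhibition, report a lower bound.
7. Measure MET copy number and blot for phospho-MET. Persistent phosphorylation under drug suggests inadequate target inhibition, whereas growth despite its loss suggests a bypass pathway.

A subline that keeps dividing at a dose that arrests its parent is resistant under those conditions.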